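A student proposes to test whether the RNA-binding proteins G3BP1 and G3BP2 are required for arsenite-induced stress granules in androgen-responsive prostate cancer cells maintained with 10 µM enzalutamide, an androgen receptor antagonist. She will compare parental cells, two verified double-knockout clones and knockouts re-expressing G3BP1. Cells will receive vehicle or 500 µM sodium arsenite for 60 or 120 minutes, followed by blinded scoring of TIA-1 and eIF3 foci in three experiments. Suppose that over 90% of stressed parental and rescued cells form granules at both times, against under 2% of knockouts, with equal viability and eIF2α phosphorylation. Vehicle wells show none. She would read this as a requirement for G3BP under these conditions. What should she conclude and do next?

The question is whether anything besides the loss of G3BP could make the knockouts score as negative.

Enzalutamide is the first candidate, because blocking androgen signalling can alter growth, translation and stress responses. However, it is present in every line, the vehicle wells have no granules, and parental and rescued cells respond almost uniformly. It therefore neither produces the granules by itself nor prevents their formation. It could influence how dependent the cells are on G3BP, but her claim is already limited to these conditions.

Arsenite reacts with protein thiols and is toxic, so the knockouts might be dying or failing to transmit the stress signal. Equal viability and eIF2α phosphorylation argue against both explanations and place the defect downstream of that signal. A modest delay in assembly also fits poorly, since granules are still absent at two hours, whereas the controls have responded fully by one.

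The readout could mislead if the knockout simply removed the marker, as it would with G3BP staining. She is using TIA-1 and eIF3, which report two other granule components, and scoring blind. Assemblies too small to resolve might persist, but these would not be the visible granules she is asking about.

That leaves the genetic manipulations. Editing and cloning can introduce unrelated defects, but two verified clones agree and restoring G3BP1 reverses the phenotype. Excess G3BP1 can itself nucleate granules, which could make a rescue misleading, yet the rescued cells have none in vehicle. Their granules still depend on stress.

None of these alternatives survives, and I am confident in her reading. She should conclude that G3BP is required for microscopically visible arsenite-induced stress granules in these enzalutamide-treated cells at the dose and times tested, and that G3BP1 is enough to restore them without G3BP2. The double knockout does not establish that each protein is individually necessary, and her conclusion does not need that. If she has yet to run the experiment, she should do so as designed, and with these results she should write it up without further controls.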